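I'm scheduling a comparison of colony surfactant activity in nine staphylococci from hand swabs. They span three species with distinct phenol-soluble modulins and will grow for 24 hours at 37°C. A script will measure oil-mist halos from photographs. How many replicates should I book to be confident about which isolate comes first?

Subjective halo edges would ordinarily be the concern, but your script applies one rule throughout. The harder issue is that your samples differ in chemistry that can affect the score independently of activity, and repetition preserves such errors. Heat-set pea protein gels can test reproducibly soft, probably from air pockets, even when their network is no weaker.

Here, modulins that travel poorly, probably through low solubility, will be underrated on every plate. More halos could simply make you surer of the wrong isolate, because the largest needn't mark the most active extract.

Book at least three independent cultures each, with two plates per culture. Spray one, and suspend the other's colony in 500 µL of sterile water, vortexing for 10 seconds. Measure a 20 µL drop after one minute on Parafilm, including water and 1% SDS. Rank each assay separately, count differences within replicate error as ties, and reserve time to retest disagreements.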